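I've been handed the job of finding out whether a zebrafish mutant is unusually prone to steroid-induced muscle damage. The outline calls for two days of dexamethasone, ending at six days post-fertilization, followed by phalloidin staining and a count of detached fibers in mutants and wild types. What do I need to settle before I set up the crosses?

I need something to count. This regimen induces atrophy genes while leaving fibers looking intact, so immediate fixation could give me blank score sheets. An hour awake at 39 °C just before fixing is a workable option: treated wild types then detach mildly, and some genotypes detach more. Each genotype will need drug and vehicle groups, both heated and left at 28.5 °C. Whether swimming strain or direct heat injury is responsible remains open. I'll add the hour, score blind, and call my readout susceptibility under heat challenge.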